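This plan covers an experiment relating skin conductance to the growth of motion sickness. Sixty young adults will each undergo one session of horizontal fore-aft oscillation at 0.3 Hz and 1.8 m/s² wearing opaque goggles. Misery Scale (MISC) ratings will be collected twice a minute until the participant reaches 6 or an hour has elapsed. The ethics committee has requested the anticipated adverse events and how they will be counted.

We will classify vomiting as expected, because mild nausea (MISC 6) can progress to it within 30 seconds, even after stable ratings. Multiplying 60 participants by a planning risk of 6–25% gives about 4–15 cases of retching or vomiting. Consent and cleaning provision will assume 15. Participants will report changes immediately, and no session will be extended. Because this range is weakly established, we will check it in a pilot, counting events after motion ends too. If the committee finds vomiting unacceptable, we will stop at 5 or higher, an untested precaution.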